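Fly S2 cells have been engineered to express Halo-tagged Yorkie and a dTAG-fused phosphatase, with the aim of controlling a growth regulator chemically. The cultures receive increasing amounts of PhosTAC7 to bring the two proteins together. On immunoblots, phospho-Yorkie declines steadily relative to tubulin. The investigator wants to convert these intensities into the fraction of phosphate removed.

A phospho-band arises from protein amount T multiplied by phosphorylated fraction f, so P = kTf, where k reflects detection. Therefore f/f₀ = (P/P₀)/(T/T₀), with zero denoting vehicle.

Reading P alone assumes constant T, but chloroalkane bridges such as PhosTAC7 can deplete Halo fusions without dephosphorylating them. Yorkie may or may not behave this way, so measure its total signal too. Credit recruitment only if f falls with compound and active phosphatase, but not with inactive enzyme or dTAG alone. If only T falls, keep the phosphatase and test bromoTAG-Yorkie with the non-covalent bridge BDPIC.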